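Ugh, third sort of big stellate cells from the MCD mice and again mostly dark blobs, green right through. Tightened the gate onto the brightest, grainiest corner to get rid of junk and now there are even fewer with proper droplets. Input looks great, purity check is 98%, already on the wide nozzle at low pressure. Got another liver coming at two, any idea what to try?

Move the gate the other way at two: cap side scatter and collect the medium band. The grainiest cells mostly emerge dark and green right through, possibly because sorting ruptures their droplets. That fits good input and worse results with a tighter gate. The 98% only says they still fall in the gate, which damaged cells can do.

Before the liver arrives, plot log green against linear side scatter, since log squeezes the bands together. Use 561 nm scatter if available, to keep droplet fluorescence out. Draw medium and high scatter gates above the dim green cells, with DRAQ7 to exclude dead cells. Keep the wide nozzle and low pressure, run slowly, and collect into tubes precoated and half filled with medium containing 20% serum, with the stream hitting liquid.

Sort a few thousand from each gate and score 100 to 200 immediately, before spinning, beside input held for the same time. Put the ceiling where blobs take over, noting that you may underrepresent the fattiest cells. Expect roughly half intact, varying by prep, so sort two to three times what you need, plus handling losses. Use them today, as blobs increase in culture. If they only deteriorate after spinning, plate directly.

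MCD livers also contain autofluorescent macrophages that crowd that corner. If the blobs are F4/80-positive, exclude them and require UV or violet-excited blue fluorescence as well as green.

Keep half of today's gradient prep unsorted. If every fraction looks bad, use that, with magnetic CD45 depletion if you need it cleaner, and the liver won't be wasted.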